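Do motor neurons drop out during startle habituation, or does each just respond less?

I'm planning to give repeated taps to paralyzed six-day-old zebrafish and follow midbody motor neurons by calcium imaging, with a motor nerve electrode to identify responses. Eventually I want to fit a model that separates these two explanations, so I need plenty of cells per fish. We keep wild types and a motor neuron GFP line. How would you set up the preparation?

Your model needs a broad sample of healthy motor neurons, and you can get dye into most of the local pool by taking off just the skin and soaking the muscle in an AM ester indicator. It is tempting to open the muscle and expose the nerves, but that is fiddly, risks harming the output you are studying, and isn't needed. Six-day midbody is within the range where this works.

Dissolve 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO, giving 0.25%. Anesthetize the fish and skin its midbody on the left and right. Cover the muscle with a 1:50 dilution (50 µg/mL) for an hour, then give it a thorough wash in zebrafish Ringer's.

I'd practice with Rhod-2 AM on a few of your GFP fish. Take confocal stacks across three or so hemisegments and calculate two ratios. Double-labeled cells divided by all GFP cells should be near 85%. Dye-only cells divided by all dyed cells should be near 5%.

If the first is low, my first guesses would be to use fresh dye and remove the skin more completely. If the second is high, try skinning more gently and washing longer. A genetically targeted indicator is the fallback.

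For the taps, use Calcium Green-1 AM in wild types, as Rhod-2 reportedly makes a poor activity reporter here. You are assuming that the two dyes label similar cells, but Calcium Green-1 does give swim-related signals. Wash out the anesthetic and image the paralyzed fish at 20 Hz alongside your nerve recording. Track the same cells throughout, and count a cell as dropping out only if it responded to earlier taps.

If your practice fish land around 80–90% and 5%, skip the muscle dissection and start the habituation runs with Calcium Green-1 AM.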